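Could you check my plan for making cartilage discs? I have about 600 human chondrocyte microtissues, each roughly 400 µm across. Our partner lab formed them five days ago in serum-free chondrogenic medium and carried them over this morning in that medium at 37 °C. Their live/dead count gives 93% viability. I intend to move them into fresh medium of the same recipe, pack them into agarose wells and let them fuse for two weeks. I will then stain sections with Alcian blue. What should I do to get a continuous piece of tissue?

Your plan is sound, and you can transfer them directly.

The transfer needs special care when microtissues have been cryopreserved. Thawing them straight into serum-free medium removes DMSO and protein together, which can kill their outer cells and leave lasting, glycosaminoglycan-poor seams. The suspected cause, still unproven, is a sudden fall in the osmotic pressure exerted by proteins. In that situation you would wash out the DMSO in high serum and then lower the serum gradually.

Yours came warm, in the medium they grew in, and are going into the same recipe. They have no DMSO to lose and face no drop in protein, so serum washes would only add handling and an unwanted exposure to serum.

1. Warm the fresh medium to 37 °C and equilibrate the agarose wells in it.
2. Let the microtissues settle in a tube, draw off the transport medium and resuspend them gently in fresh medium. Use a wide-bore tip to avoid scraping their surfaces.
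3. Load equal numbers into each well, and check under the microscope that neighbours touch. Do this today, because five-day microtissues fuse better than ten-day ones.
4. Culture them at 2% oxygen. This is the setting I would check most carefully, since 20% oxygen can give pale joints even in tissue that was never frozen.
5. Change the medium every two or three days, pipetting against the wall so that you do not disturb the early contacts.
6. After fourteen days, fix and section the discs, and stain them together with Alcian blue. Inspect the interfaces and measure the fraction of the section area that stains positive.

You are looking for matrix that continues from one microtissue into the next. If the joints are pale, start by verifying the incubator's oxygen level and how closely the wells were packed.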